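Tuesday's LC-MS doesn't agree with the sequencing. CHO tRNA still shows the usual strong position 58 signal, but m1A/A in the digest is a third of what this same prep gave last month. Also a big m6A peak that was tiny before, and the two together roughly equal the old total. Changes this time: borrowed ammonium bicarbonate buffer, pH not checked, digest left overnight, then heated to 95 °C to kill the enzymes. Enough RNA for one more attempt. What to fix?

Fix the pH and drop the 95 °C step. You have almost certainly converted m1A to m6A by Dimroth rearrangement, which alkali and heat promote. Ammonium bicarbonate drifts alkaline as it loses carbon dioxide, and the conserved total and unchanged sequencing signal both point to conversion during the digest. Your remaining RNA is probably fine.

The safest repeat is last month's exact protocol with fresh buffer. If you need a recipe, digest up to 1 µg of RNA with about 0.5 to 1 U of nuclease P1 in 20 mM ammonium acetate, pH 5.3, for two hours at 37 °C, checking the enzyme amount because suppliers' units differ. Then bring it to about pH 7, add alkaline phosphatase with any magnesium it requires, and incubate for another hour. Check the pH on a mock mixture containing every component.

Remove the enzymes with a prerinsed 10 kDa spin filter in the cold. Inject the same day from a 4 °C autosampler, or freeze at −80 °C, and avoid heated drying. Put standards through the same filter, since some membranes retain modified nucleosides.

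Before committing the last aliquot, take an m1A standard through both Tuesday's conditions and the gentle protocol, alongside an untreated portion. You should see substantial new m6A only with Tuesday's treatment. Also rehearse on spare or commercial tRNA to confirm that the shorter digest is complete. If it isn't, add enzyme rather than leaving it overnight. If the gentle protocol still causes conversion, keep the whole digest acidic by using acid phosphatase.

Should the final sample still show high m6A while a parallel standard survives, suspect rearrangement in the stored RNA and make a fresh prep. Meanwhile, Tuesday's m1A plus m6A, minus last month's m6A background, gives a rough estimate of the original m1A, provided each is quantified against its own standard curve and normalised to A.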